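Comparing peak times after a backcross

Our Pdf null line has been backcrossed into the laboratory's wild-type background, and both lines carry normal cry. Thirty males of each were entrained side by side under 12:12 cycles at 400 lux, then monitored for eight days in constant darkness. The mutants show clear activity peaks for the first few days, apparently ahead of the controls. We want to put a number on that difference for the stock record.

An intensity series is called for when animals missing CRY as well as PDF signaling are recorded under continuous illumination, where a dim-light delay may turn into a bright-light advance. These flies were recorded with the lamps off, so there was no ongoing light to alter their phase. The standard comparison applies.

1. Confirm from the incubator log that temperature held steady, as temperature cycles can set phase.
2. Obtain each animal's fitted peak on the second dark day. Pdf mutant rhythms weaken with time, which makes later estimates noisy.
3. Summarize each line with a circular mean, because time of day wraps around.
4. Compute ((mutant − control + 12) mod 24) − 12, so that negative values mean earlier activity. Resample animals to attach an uncertainty.
5. List period and the fraction rhythmic too. Pdf mutants tend to run fast, and that contributes to an early peak.
6. Enter the value as the activity phase difference on day two of darkness, so that the next person can repeat the measurement. No additional lighting conditions are needed.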